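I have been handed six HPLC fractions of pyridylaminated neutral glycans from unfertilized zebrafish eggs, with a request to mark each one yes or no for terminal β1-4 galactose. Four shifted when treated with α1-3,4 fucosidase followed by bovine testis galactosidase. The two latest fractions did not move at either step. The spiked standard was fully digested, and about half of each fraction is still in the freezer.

I cannot write "no" for those two. Zebrafish antennae can end in Galβ1-4Gal, which withstands this galactosidase and keeps fucosidase from removing the neighboring fucose. My spike only proves cleavage of galactose from GlcNAc. I will use the frozen material for LC-MS, looking for hexoses beyond three core mannoses and one galactose per antenna, then for a Hex2HexNAc1dHex1 fragment by MS/MS. Linkage will need an enzyme proven on the cap, authentic standards, or methylation analysis and NMR. Meanwhile, I am entering both as "resistant, unresolved."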